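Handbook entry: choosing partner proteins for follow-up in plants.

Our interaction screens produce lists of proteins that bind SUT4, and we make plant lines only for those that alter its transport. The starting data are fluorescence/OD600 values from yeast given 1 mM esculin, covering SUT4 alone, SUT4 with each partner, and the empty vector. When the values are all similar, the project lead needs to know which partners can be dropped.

1. Establish uptake by SUT4 alone at 8 mM esculin, pH 5, before dropping any partner. At 1 mM, this low-affinity transporter can work yet match the empty vector, making inhibition invisible.
2. Check 1, 2, 4 and 8 mM against matched vector controls, because other groups' results are inconsistent.
3. Require 20 mM sucrose to reduce uptake more than glucose or sorbitol does, because this shows specificity. Expect only partial inhibition.
4. Retest and rank the partners under the validated conditions, since comparisons need a measurable baseline.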